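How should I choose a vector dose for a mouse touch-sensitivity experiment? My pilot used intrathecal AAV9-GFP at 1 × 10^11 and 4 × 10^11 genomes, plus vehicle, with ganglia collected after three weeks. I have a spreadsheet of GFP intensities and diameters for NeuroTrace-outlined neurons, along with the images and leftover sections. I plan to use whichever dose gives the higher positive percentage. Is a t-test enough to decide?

Go back to the tissue before testing anything. High doses can leave intensely green neurons without NeuroTrace staining, so they never reach your spreadsheet. Other neurons may die and be replaced by satellite cell nodules. You could therefore underrate a dose's coverage, or choose one that damages the very cells your touch assay depends on.

Damage matters most for this decision. Have neighboring hematoxylin and eosin sections graded blind for increased mononuclear cells and nodules. Compare neurons per section and the proportions above and below about 22 µm with vehicle, remembering that quantifying loss takes stereology.

Next, display your outlines on unsaturated GFP images and count omitted, nucleated neurons that pass your control threshold. With A additions, P original positives and N original neurons, calculate 100 × (P + A)/(N + A) per mouse. Keep the original percentage alongside, as this adjustment has not been validated and may change little.

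Then compare coverage, favoring a dose that leaves the ganglia healthy. Check again if you change the lot, transgene or endpoint.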